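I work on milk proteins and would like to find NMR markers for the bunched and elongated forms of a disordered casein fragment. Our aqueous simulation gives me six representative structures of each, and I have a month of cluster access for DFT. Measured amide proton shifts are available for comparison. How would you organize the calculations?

Most people would first pick whichever solvent model best matches those amide protons. That favors explicit waters. Yet for very compact versus very extended states of a disordered, proline-rich peptide, sampled about as sparsely as yours, those waters eliminate most of the separation. Your fragment may behave similarly, but labs disagree in their findings, so build in a test.

Spend the first day on UCBShift-X. Empirical prediction is far quicker and, in that established case, more discriminating than DFT. Rank all nuclei, without favoring any atom type, by the difference in state means divided by the pooled standard deviation. Shortlist the few above 3.29.

Use the cluster only if you need wider coverage. Commit to several residues before looking at DFT results, then run their structures in COSMO (dielectric constant 78.4), both bare and with waters within 4 Å. Move to other residues if neither run distinguishes the forms. Keep the shell wherever useful separation lasts. If it reliably lowers the scores, finish the screen with COSMO alone.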